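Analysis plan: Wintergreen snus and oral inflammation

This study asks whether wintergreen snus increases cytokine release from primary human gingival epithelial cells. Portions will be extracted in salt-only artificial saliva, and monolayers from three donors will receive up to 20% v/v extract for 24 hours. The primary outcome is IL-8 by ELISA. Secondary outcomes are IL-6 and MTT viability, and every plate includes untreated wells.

Saliva blanks at 1, 2.5, 5, 10 and 20% will be analyzed first. Untreated wells are insufficient references, since 5–20% protein-free saliva can elevate IL-8 dose-dependently, up to approximately 15-fold, at normal viability. That estimate is provisional, and effects depend on recipe, cytokine and model, so our blanks will determine vehicle, percentage and model jointly. We will select the highest percentage with all blank/medium ratios inside prespecified tolerances, hold it constant, and report extract/blank. Failing that, we will qualify three-dimensional tissue, where a consistent IL-8 rise is not expected.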